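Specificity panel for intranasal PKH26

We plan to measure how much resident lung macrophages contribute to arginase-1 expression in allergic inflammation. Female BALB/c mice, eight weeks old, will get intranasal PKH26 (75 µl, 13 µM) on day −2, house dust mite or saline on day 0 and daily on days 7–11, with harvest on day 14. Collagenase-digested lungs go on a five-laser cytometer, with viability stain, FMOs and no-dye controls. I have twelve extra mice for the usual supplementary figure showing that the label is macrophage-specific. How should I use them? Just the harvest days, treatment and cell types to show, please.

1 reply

What the figure has to support is that a PKH26-positive macrophage on day 14 was already there before allergen. PKH26 is a lipophilic dye with no recognition of macrophages. Its selectivity comes from forming aggregates that are eaten by whichever phagocytes are nearby, and in a quiet airway those are almost all alveolar macrophages. A panel from unchallenged mice would therefore probably look clean whether or not your assumption holds.

Fading is little worry, since the dye is stable and resident macrophages divide too slowly to lose a bright signal in sixteen days. The ethanol from a standard 1 mM stock comes to only about 1.3%, given once to both arms. Autofluorescence will rise with inflammation, but your no-dye controls cover that when matched for treatment, and any stained epithelium separates on CD45.

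The dye's persistence is harder to dismiss, because it outlasts the cell that first took it up. Mite extract carries endotoxin and proteases as well as allergen, and repeated dosing brings in phagocytes that clear dying residents and leftover aggregates. Recruited macrophages could acquire label that way. Since eating dead cells also promotes arginase-1, the error would credit residents with expression from newcomers. It may prove small, but only inflamed lungs can show that, ideally including a time before recruits begin to resemble residents.

I would label all twelve and harvest four on day 0 before allergen, four mite-treated on day 8, and four mite-treated on day 14, letting the main cohort supply the saline comparison. At each harvest, show percent positive and dye intensity for alveolar macrophages, CD11b-high Siglec-F-low macrophages, Ly6C-high monocytes, dendritic cells, neutrophils, eosinophils, lymphocytes and CD45-negative cells. Separate eosinophils from macrophages using CD64 as well as CD11c, since both carry Siglec-F. I am fairly confident this would expose transfer large enough to change your conclusion.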